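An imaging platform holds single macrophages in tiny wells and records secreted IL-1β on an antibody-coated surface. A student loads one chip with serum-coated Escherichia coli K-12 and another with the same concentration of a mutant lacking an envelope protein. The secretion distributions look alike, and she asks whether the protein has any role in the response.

Count the bacteria inside each macrophage by staining in different colors before and after permeabilization, using early parallel chips to check initial uptake. If secretion equals internal count times activity per bacterium, tripled ingestion cancels a drop to one-third activity. Equal loading concentrations therefore cannot establish equal activity, even at single-cell resolution. Titrate inputs and compare secretion at matched internal counts, with and without serum coating, which can itself lower IL-1β. Because outside bacteria can also signal, discard the uptake explanation if a verified ingestion block leaves both strains' responses unchanged.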